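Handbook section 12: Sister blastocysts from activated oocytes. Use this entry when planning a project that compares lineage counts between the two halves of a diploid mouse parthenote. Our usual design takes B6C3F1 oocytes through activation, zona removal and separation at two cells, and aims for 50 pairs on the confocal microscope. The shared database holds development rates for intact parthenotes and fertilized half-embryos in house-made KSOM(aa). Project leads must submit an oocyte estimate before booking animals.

An estimate copied from the database could promise far more pairs than you will get. Parthenogenetic halves can mostly fail in KSOM(aa) that supports both recorded groups.

1. Start with SAGE 1-Step, because commercial single-step human IVF media can support these halves.
2. Compare it with a second medium, such as GM501, on about 25 split parthenotes each. Share activation batches so that batch quality cannot decide the result. Evidence is limited to one laboratory, so always run this check.
3. Include intact parthenotes and, ideally, fertilized halves. These reveal general faults but cannot validate the medium.
4. Separate within five hours of cleavage. Culture singly in 75 µL in round-bottomed 96-well plates, without oil or changes, at 37°C under 6% CO₂ in air.
5. At 72 hours, tally pairs with two, one or no blastocysts, since immediate survival gives no warning.
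6. Request 50/(a × s × q × r) oocytes to cover every loss. The terms are the diploid 2-cell fraction, pair survival, the two-blastocyst fraction at its lower confidence bound, and pair recovery through imaging.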